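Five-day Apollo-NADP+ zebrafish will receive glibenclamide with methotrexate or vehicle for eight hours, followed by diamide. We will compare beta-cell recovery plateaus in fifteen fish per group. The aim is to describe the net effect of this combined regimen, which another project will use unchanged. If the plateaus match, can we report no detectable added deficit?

Long inhibitor treatments can disturb a second process and mislead us about the first. Prolonged bafilomycin, for example, probably stalls proteins in the Golgi and so understates their delivery to lysosomes.

Likewise, continuous methotrexate hides folate-dependent NADPH supply, possibly by stopping NAD kinase from expanding the NADP+ pool. Revealing that supply takes final-hour dosing, which lowers the plateau with no detectable half-time change. But the error requires attributing a result to a pathway. This protocol asks about the regimen, and any kinase inhibition belongs in its answer.

1. Give both drugs together for eight hours, as drafted.
2. Compare plateau shifts after ten minutes of washout.
3. If they match, report no detectable added deficit under this regimen, with the confidence interval.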